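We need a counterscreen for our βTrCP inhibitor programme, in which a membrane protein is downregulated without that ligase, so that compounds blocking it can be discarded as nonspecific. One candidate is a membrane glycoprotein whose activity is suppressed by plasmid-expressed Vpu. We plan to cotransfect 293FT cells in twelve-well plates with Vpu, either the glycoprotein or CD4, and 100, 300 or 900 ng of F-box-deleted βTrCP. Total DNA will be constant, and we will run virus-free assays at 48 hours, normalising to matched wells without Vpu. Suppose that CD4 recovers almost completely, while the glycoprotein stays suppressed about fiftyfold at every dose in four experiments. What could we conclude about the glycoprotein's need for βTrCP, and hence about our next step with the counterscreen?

At first sight we would have our βTrCP-independent substrate. CD4 rescue shows that the dominant negative works, constant DNA and matched wells without Vpu address promoter competition and general expression effects, and four experiments make chance unlikely.

But CD4 only tells us that we have inhibited the pathway enough to rescue CD4. F-box-deleted βTrCP competes with endogenous βTrCP1 and βTrCP2 without removing them. If the glycoprotein is a much more sensitive target, a small remaining pool of active ligase could suppress it fully. Fiftyfold suppression leaves 1/50, or 2%, of its activity, so we may well be looking at a saturated response.

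Does the flat dose series dispose of that? We would cover only a 900/100, or ninefold, range of plasmid, and a saturated process could stay flat throughout. Cells missing the dominant negative are a poor explanation, because cotransfected plasmids mostly travel together and CD4 recovers. Vpu could really be trapping or inactivating the glycoprotein without the ligase, but that predicts the same result. A Vpu mutant unable to bind βTrCP would not settle it, since that region also affects trafficking.

We could therefore conclude only that suppression resists this dominant negative, leaving the need for βTrCP unresolved. Adopting the counterscreen now would risk discarding our most potent on-target compounds.

Our next step should be to repeat the assay in cells lacking both βTrCP1 and βTrCP2, using acute depletion if a double knockout grows poorly. We should confirm functional loss through stabilisation of an endogenous substrate, and check that adding βTrCP back reverses any rescue. Dependence seems at least as likely as independence, though we cannot call it confidently, so we adopt the counterscreen only if suppression survives removal of both paralogues.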